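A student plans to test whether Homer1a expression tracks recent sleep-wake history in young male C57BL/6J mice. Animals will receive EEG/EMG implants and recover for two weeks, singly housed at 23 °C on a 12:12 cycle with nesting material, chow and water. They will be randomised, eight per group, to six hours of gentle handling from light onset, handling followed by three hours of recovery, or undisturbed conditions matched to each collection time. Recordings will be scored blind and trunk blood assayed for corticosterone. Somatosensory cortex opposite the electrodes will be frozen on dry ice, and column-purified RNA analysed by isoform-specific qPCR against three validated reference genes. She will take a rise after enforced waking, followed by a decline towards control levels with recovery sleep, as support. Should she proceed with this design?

I first consider what the qPCR will amplify. The sequence distinguishing Homer1a comes from a region that is intronic for the long isoforms, so genomic DNA or unspliced transcript could contribute signal. However, residual DNA should not follow randomised sleep history, and would tend to flatten a difference. Unspliced RNA should be a small contributor beside a strongly induced mature message. Isoform-specific primers keep the abundant long forms from hiding the response, and three validated references make a shifting denominator unlikely.

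Next I ask whether she could see a rise and fall if Homer1a were indifferent to sleep. Time of day could produce that shape, but each collection has its own undisturbed control. Electrode injury can induce activity-regulated genes, but all animals have implants, two weeks have passed, and she samples the opposite hemisphere. Single housing and temperature are shared across groups, with nesting material limiting cold stress.

Handling is the strongest alternative, because stress and whisker stimulation also start and stop with the deprivation, and somatosensory cortex responds to touch. Terminal corticosterone is only a snapshot, but it should expose a large, sustained stress response. Sensory activity is also part of ordinary waking, and she is asking whether expression tracks that history. She would need more to claim that sleep pressure drives expression independently of experience, but she makes no such claim.

Could a real effect be missed? Six hours from light onset removes sleep when mice normally get much of it, and the recordings will show whether deprivation and rebound actually occurred. Three hours of recovery may not restore baseline, but her criterion requires only a decline towards the matched control, which is reasonable for a short-lived transcript.

I am fairly confident that none of these risks undermines the question as posed. She should proceed as planned, and treat the predicted rise and decline as support for cortical Homer1a tracking recent sleep-wake history.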